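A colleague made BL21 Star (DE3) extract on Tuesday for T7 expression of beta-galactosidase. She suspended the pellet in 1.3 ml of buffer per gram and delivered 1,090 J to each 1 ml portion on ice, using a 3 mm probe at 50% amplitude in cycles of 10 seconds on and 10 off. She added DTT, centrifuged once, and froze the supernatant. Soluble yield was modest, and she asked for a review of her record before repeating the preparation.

Freezing straight after clarification is standard for BL21 Star, but it sacrifices yield when the cells have been over-sonicated. Her dose was 1,090 J/ml, whereas the best dose under those conditions is about 540 J/ml. She combined a shortcut suited to optimal lysis with twice the energy, where the extract benefits from a warm run-off incubation.

The preferred correction is to stop at about 540 J per portion. She should then add DTT to 3 mM, spin at 12,000 × g for 10 minutes at 4°C, and freeze as before.

Any portion that does receive around 1,090 J needs a different finish. After that first spin, its supernatant should sit at 37°C for an hour, go through an identical spin, and only then be drawn off and flash-frozen. This should restore activity, though not necessarily all of it.

Support for the rescue is narrow, and proteins respond differently. She can check it by making extract at both doses, splitting each between the two finishes, and comparing soluble beta-galactosidase in triplicate. Her record should then specify the energy and the finish as a pair.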